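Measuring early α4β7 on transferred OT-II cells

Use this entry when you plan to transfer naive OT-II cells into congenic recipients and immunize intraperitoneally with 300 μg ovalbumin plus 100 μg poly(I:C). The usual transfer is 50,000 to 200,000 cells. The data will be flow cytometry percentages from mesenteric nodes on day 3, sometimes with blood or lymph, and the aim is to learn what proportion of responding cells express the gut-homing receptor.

1. **Add a group that receives 5,000 cells to every such experiment.** The usual transfer gives a higher α4β7+ donor fraction in day 3 mesenteric nodes than this small one does. Without the extra group, you will credit the immunization with a figure that partly reflects cell dose. Using the bottom of the usual range does not avoid this.

2. **Retain the large transfer for the main group if you need circulating cells.** Recipients of 5,000 cells have too few donor cells in blood to phenotype on day 3.

3. **Immunize the groups identically.** Match the antigen, adjuvant, route and timing so that transfer size is the only planned difference.

4. **Take nodes from both groups on day 3.** The fractions converge by day 5, so agreement on that day cannot validate an earlier measurement.

5. **Stain and gate all node samples alike.** Record the α4β7+ percentage of live donor CD4 cells for each animal. Acquire as much of each low-dose sample as possible, because donor events will be scarcer.

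6. **Calculate the difference and its uncertainty.** The difference D is the high-dose mean percentage minus the low-dose mean percentage. A Welch 95% confidence interval is D ± t × √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation, n is its number of mice, and t is the two-sided critical value for the Welch degrees of freedom. The interval shows how precisely you have measured the effect of dose.

7. **Leave blood and lymph percentages as measured.** D describes nodes only and is not a correction for other samples.

8. **Report D, its interval and both transfer sizes beside the node percentages.** Put them in the same figure or table, so that anyone reading the early result can see how much it depends on cell number.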